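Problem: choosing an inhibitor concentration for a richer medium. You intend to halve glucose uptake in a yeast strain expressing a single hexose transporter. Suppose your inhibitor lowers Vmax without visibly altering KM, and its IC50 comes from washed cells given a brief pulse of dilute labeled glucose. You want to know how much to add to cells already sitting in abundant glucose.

Two things change between the assay and your intended use: the glucose concentration and the cells' earlier exposure to it. An apparently stable KM does not show that either is harmless. Noribogaine leaves KM looking unchanged at the human serotonin transporter in HEK293 cells, yet about a third as much halves uptake when serotonin is high before and during the measurement. That is not established for yeast transporters, so check yours directly.

Titrate the inhibitor at glucose far below and well above KM, say 0.05 and 5 times KM. At each level, preincubate one set with inhibitor alone and another with inhibitor plus glucose, for equal times. Measure initial uptake against identically treated inhibitor-free cells.

A lower IC50 at high glucose in both sets indicates an uncompetitive component. A drop confined to glucose-pretreated cells indicates dependence on prior exposure. If all four values match closely with narrow intervals, use your existing IC50 within that range. Otherwise, dose from a curve measured at your working glucose level after glucose pretreatment.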